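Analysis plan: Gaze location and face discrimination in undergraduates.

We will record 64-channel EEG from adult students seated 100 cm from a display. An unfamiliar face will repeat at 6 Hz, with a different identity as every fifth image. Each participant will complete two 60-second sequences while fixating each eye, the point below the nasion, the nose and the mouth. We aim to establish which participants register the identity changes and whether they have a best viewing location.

Face height will be fixed at 7°, or 12.2 cm, because individual detection plateaus near 6.7°. We reject 3° faces, which would leave only about one participant in seven significant throughout without clearly abolishing location effects. Assuming a per-location rate p of 0.85 to 0.9, p^5 conservatively predicts complete detection in about half.

Oddball harmonics will be chosen from the group spectrum, excluding multiples of 6 Hz. Segments centered on them will be summed and pooled across occipitotemporal electrodes for each participant and location. Significance will require z = (target amplitude − noise mean)/noise SD > 1.64, using 20 neighboring bins with the adjacent and two most extreme omitted. The base response will verify synchronization only.

Preferences will be analyzed only if most participants pass everywhere. A location will be flagged when its baseline-corrected amplitude exceeds the participant's median by 2.5 scaled median absolute deviations. Flags and weak responses will be checked in a second session. Any shortened session will use fixation just below the nasion, a compromise whose advantage remains uncertain.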